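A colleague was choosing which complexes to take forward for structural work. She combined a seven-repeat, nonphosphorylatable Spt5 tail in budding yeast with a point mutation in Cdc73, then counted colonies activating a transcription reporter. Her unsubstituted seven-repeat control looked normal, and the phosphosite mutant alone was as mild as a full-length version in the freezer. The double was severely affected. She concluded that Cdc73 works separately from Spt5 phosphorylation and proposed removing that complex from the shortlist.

Keep the complex on the shortlist until the Cdc73 mutation has been crossed into the full-length phosphosite strain. The shortened tail is an additional mutation that can make members of one pathway synergize strongly. Neither of her checks excludes this, because length may matter only when site and partner are both impaired. Precedent is thin, so the cross must decide. She should score native-length wild type, singles and double in biological replicates. A double no worse than the stronger single would support a shared pathway and remove her reason for dropping the complex.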